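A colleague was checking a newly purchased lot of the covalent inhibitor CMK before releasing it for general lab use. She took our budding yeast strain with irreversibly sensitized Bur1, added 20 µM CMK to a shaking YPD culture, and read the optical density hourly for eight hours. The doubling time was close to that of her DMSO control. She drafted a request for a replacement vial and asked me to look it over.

Hold the request. Even with good CMK, inhibition in liquid can start fading within about one cell cycle, while agar can block growth for days. Spot serial dilutions of this strain and its parent on 10 µM CMK and 0.1% DMSO plates, and incubate at 30°C for two to three days. An active lot should suppress only the sensitized strain. For liquid work, blot substrate phosphorylation at 15 minutes, or try redosing every 20–30 minutes and verify by blot. Results vary among labs, so check the assay with a trusted lot too.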